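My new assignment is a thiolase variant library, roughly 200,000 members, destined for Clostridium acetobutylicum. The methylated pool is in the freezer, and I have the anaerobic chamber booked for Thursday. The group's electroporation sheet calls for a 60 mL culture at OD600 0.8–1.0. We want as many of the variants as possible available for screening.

A rushed attempt would give me healthy-looking plates that lack most of the variants, since cells that dense may produce just thousands of transformants per microgram. I need to catch the culture at OD600 0.2–0.25. I'll grow 320 mL so that I'm not tempted to wait for a bigger pellet, give it two cold anaerobic washes and concentrate it 200-fold. Aliquots reportedly keep at −80°C in 10% DMSO. Other groups have had uneven success with this, so I'll count transformants from a thawed aliquot with empty vector before risking the pool.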